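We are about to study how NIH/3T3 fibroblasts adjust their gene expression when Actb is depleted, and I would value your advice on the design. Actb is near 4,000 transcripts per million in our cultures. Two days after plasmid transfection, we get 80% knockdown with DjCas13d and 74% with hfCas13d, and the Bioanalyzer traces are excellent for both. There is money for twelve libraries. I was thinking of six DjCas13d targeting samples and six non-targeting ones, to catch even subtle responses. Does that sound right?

Keep the six-versus-six design, but run it with hfCas13d. Actb's abundance matters far more here than the gap between 80% and 74%.

Every target molecule bound can activate Cas13d to cleave other RNAs. With a transcript this plentiful, DjCas13d can raise or lower hundreds of genes, which you would mistake for a response to actin loss. It can do so with flawless rRNA peaks. Your controls would not cancel the effect, since a non-targeting guide never activates the enzyme, and six replicates would only measure it more precisely. With the same spacer, hfCas13d generally perturbs far fewer genes.

My plan is as follows.

1. Class Actb as high risk. Anything in the top 5% of your cells' transcripts deserves that label, and no level has been established as safe.
2. Optimize within hfCas13d. If 74% is too little, test additional spacers. Do not fall back on a small dose of DjCas13d, which can still distort the transcriptome when knockdown is weak.
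3. Run a pilot with co-expressed, untargeted mCherry. Between 24 and 48 hours, calculate mCherry with the Actb guide divided by mCherry with the control guide, once for each enzyme. A reproducible result under one suggests collateral activity, while a normal result cannot rule it out. Also inspect the traces for additional bands beneath 28S.
4. Sequence the twelve hfCas13d samples, and see whether mCherry or Cas13d reads decline in the Actb group. Such a decline warns that bystander cutting remains.
5. Reproduce the findings you care most about without Cas13, for instance by siRNA. Even hfCas13d can cut some bystanders when the target is extremely abundant.

The support for this choice comes from transient transfection with a handful of targets, and other groups' results are mixed. Treat the pilot as your own test of it, and repeat it if you move to viral delivery or tissue.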